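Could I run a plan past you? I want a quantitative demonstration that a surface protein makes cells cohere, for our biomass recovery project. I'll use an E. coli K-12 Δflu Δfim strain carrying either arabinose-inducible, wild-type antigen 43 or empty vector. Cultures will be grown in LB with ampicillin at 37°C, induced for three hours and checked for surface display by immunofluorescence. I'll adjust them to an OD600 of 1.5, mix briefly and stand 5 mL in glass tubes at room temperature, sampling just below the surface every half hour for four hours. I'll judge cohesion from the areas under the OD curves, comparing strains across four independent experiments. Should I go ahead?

A settling assay reports cohesion only if single cells stay suspended while clumps sink, so I start by checking that for these bacteria. A lone E. coli cell settles at very roughly a millimetre an hour or less, whereas large aggregates can fall centimetres within your four hours. At an OD600 of 1.5, collisions should be frequent, and matching the starting densities gives both strains a similar chance to clump.

Then I ask whether antigen 43 can make contact. It binds to copies of itself on neighbouring cells over a short distance, so longer surface structures can mask it. Deleting fim removes type 1 fimbriae, and K-12 lacks long O-antigen chains and normally makes little capsule at 37°C. Deleting flu also removes the native, phase-variable copy that could make the control aggregate. The adhesive domain is attached noncovalently, but brief mixing at room temperature is unlikely to strip it, and the salt and pH of LB should permit binding.

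Could the upper layer clear for another reason? Lysis from overexpression is conceivable, but this is a native protein induced for only three hours, and lysis would not readily mimic flocs collecting at the bottom. Growth should be modest in dense, unshaken cultures at room temperature. Swimming might shift cells near the surface, but is unlikely to rival strong aggregation, and the glass wall can hold only a small fraction of this many cells. Uneven arabinose induction could leave some cells suspended, although immunofluorescence would reveal it and it would tend to understate the effect. The area under the curve combines the speed and extent of clearing, which suits biomass recovery.

I would go ahead as planned. I am fairly confident that the risk of an artefact is low, and that a consistently smaller area for the expressing strain would demonstrate cohesion caused by antigen 43.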